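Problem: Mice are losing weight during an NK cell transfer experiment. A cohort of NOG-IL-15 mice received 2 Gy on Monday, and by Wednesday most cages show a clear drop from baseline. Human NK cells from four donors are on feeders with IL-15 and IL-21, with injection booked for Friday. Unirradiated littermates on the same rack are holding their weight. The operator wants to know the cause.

NK cells injected straight from cytokine expansion can cause donor-dependent weight loss 24–48 hours after transfer. Two to four cytokine-free days beforehand can prevent that, although reports are mixed and it needs a local pilot. These mice, however, have received no cells, so the ordinary diagnosis of radiation toxicity applies. Changing the cultures will not reverse it. Postpone injection, consult veterinary staff, provide supportive care and follow your humane endpoints. For the next cohort, start at 0.9 Gy and confirm tolerance on your irradiator with daily weights.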